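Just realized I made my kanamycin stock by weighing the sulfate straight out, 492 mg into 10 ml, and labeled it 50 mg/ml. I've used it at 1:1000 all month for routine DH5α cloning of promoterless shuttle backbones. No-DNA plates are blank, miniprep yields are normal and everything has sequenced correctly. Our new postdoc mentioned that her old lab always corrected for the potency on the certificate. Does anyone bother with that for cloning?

Most people don't bother for cloning, and your stock is fine. The usual 50 µg/ml recipe generally means kanamycin sulfate weighed straight from the bottle, and your 49.2 mg/ml is within 2% of that. Correcting for a typical potency would put your plates at roughly 37 to 40 µg/ml active kanamycin, still well above what is needed to stop DH5α, as your blank no-DNA plates confirm.

Potency correction matters for MIC measurements and other work where the exact active concentration affects the result. Keep using the stock at 1:1000, and add "as sulfate" to the label so everyone knows which convention you followed.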